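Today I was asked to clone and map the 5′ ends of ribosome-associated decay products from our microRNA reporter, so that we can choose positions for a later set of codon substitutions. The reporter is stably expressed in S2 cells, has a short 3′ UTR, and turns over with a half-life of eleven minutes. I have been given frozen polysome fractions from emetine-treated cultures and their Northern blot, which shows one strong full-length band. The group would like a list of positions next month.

The substitutions depend on the map, and the map depends on having real intermediates to clone. These fractions came from cells that were making new reporter until harvest, so intact RNA dominates. Even slight breakage of that RNA could supply many of the ends I recover. I should first prepare material in which genuine fragments make up a larger share, by briefly stopping synthesis while decay carries on.

1. I will give fresh cultures 5 µg/mL actinomycin D for eleven minutes. This wait matters most. By 2^(−t/half-life), it costs about half the full-length RNA, whereas forty-four minutes would cost about 94%.
2. Next comes emetine at 100 µg/mL, in the same medium, for ten minutes to lock the ribosomes in place.
3. After lysis in hypotonic buffer containing 0.2% Triton X-100, the cleared extract goes onto 15–40% sucrose.
4. I will blot part of every fraction with separate 5′ and 3′ coding-region probes, looking for shorter polysomal species that only the 3′ probe detects.
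5. Sister cultures will get a five-minute wait or just emetine. The timing has only qualitative backing, largely from a single reporter, so I will use whichever condition gives the best fragment proportion with enough RNA to clone.
6. Before cloning, I want three controls to hold. The polysome profile should be unaffected by actinomycin D, the reporter should sediment more slowly when five minutes of 2 µg/mL harringtonine replaces emetine, and mutating the microRNA site should remove most fragments.
7. Then I will pool the positive fractions, ligate an adapter to the 5′ monophosphate ends, reverse transcribe, amplify and sequence. The mapped ends should agree with the sizes on the blot.

My list will describe candidate positions found under drug treatment, since arrested ribosomes may influence where the nuclease stops. Clone counts will tell us neither normal abundance nor the speed of decay.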